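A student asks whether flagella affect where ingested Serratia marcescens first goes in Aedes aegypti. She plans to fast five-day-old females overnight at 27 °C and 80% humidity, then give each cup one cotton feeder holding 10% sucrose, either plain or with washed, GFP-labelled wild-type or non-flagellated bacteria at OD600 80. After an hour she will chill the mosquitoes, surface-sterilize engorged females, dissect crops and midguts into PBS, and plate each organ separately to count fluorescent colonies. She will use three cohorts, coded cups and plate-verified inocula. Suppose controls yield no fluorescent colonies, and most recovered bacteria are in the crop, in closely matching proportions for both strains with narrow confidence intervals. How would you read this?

The sucrose does more here than carry bacteria, because it also tells the mosquito where to send the meal. Sugar goes mainly to the crop, whereas blood goes to the midgut. We would therefore expect passively carried bacteria to end up mostly in the crop, and pumping should far outpace bacterial swimming. That limits the conclusion to sugar feeding, but it is a legitimate route for her question.

Could the preparation have erased a difference? Washing can shear flagella, and a suspension at OD600 80 in 10% sucrose may be short of oxygen and osmotically stressful enough to slow swimming. Ordinary washing is unlikely to strip the population bare, however, so we still compare cells with and without flagella. These effects would matter more if she claimed to have tested vigorous swimming. Such a dense meal might also discourage feeding, but she selects engorged females and compares proportions, which largely removes differences in intake.

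Now we follow the handling. Chilling slows gut contractions, helping to preserve the distribution. A brief surface sterilization should largely spare bacteria inside the gut, and we have no good reason to expect killing specific to one organ and strain. A torn crop would lose bacteria or contaminate the midgut, working against the observed crop majority. An hour allows little growth, and the blank controls make fluorescent resident bacteria an unlikely source of colonies.

None of these risks looks strong enough to change the design, so I would go ahead as planned. Given the narrow intervals, we can be fairly confident that both strains go mainly to the crop and that flagella make little difference to the distribution of live bacteria after an hour's access to this dense sugar meal. Later colonization and delivery in blood remain separate questions.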